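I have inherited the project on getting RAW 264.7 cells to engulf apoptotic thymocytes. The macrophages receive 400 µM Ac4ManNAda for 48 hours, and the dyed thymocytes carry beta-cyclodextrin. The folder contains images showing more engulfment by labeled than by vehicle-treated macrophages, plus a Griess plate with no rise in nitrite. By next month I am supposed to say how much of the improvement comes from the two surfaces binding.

My first worry is that these macrophages may now eat more of anything. At this exposure, the adamantane sugar alone raises CD11b and takes CD86 and F-actin to around lipopolysaccharide (LPS) levels. The Griess plate cannot reassure me, since that activation comes without nitric oxide.

So I need two subtractions. Within one labeled batch, uptake of coated minus uncoated thymocytes gives me recognition. Preblocking the coated ones with amantadine should close much of that gap. With uncoated thymocytes only, uptake by labeled minus vehicle macrophages gives me activation.

To trace the cause, I will leave out cyclodextrin and compare the full reagent with amantadine and adamantanecarboxylic acid up to 800 µM, 2 mM ManNAc, and 400 µM Ac4ManNAc. My benchmark will be 100 ng/mL LPS for 24 hours. I will divide CD11b, CD86 and phalloidin fluorescence by vehicle values. If the free cages shift them and the sugars do not, adamantane is implicated.

The evidence behind this is modest and the mechanism unknown, so I will also check our stock for endotoxin.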